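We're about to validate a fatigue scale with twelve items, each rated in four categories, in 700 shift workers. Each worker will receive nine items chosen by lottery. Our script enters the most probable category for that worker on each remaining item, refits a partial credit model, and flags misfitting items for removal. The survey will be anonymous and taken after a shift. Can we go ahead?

The obvious concern, that exhausted workers skip the most, doesn't apply to gaps assigned by lottery. What catches my eye is that predictions will be fed back in as data and then judged for fit. Real responses vary around a prediction, whereas the top choice of a formula is fixed by its inputs. A fit statistic can register that missing variation as a failure of the model.

In your script, a category with a 45% chance will be entered every time it leads the other three, and a quarter of the table will be made this way. I suspect that items will look too predictable and that good ones will be flagged. On short yes/no Rasch scales, this kind of filling makes the Q1 test reject a true model much or most of the time, despite refitting and purely random gaps. The size of the effect for twelve ordinal items and your statistics is uncertain.

I would drop the filling and fit the observed ratings by marginal maximum likelihood. Before removing any item, simulate many datasets from that fit, delete three ratings per worker at random, and run the whole analysis three ways: with gaps left alone, with your present rule, and with categories drawn from their fitted probabilities. Compare the flagging rates with those for the undeleted data. If my suspicion is right, your present rule should flag too many items, and the other two should stay nearer the undeleted rate.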